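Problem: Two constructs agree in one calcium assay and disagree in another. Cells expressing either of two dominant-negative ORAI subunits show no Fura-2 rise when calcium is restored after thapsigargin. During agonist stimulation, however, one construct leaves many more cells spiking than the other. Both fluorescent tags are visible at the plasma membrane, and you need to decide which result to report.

Likely cause: Both results may be real. Pore mutants can leave different amounts of influx, all below Fura-2's detection limit, and very little seems necessary to sustain spikes. ORAI1-E106Q inhibits HEK293 oscillations less than E106A does, although it largely stops them in HSG cells. Repeating the add-back will not establish complete block.

Remedy: Match construct expression and set the agonist so that most controls oscillate. Most importantly, include ORAI triple knockouts or cells in 5 µM Gd3+ in the same oscillation experiment, with 2 mM Ca2+ throughout. Judge each mutant against that reference, using frequency among oscillators and the proportions of oscillating, plateau and nonresponding cells. Then add 5 µM Gd3+ to the mutants. If the remaining spikes cease, report a probable partial block. Where cells run down, repeat in 1 mM Gd3+ to block extrusion too. Renewed spiking indicates that stores still cycle calcium.

Limits: The residual influx is inferred from short carbachol recordings in HEK293 cells. Repeat these checks for each new cell type or agonist.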